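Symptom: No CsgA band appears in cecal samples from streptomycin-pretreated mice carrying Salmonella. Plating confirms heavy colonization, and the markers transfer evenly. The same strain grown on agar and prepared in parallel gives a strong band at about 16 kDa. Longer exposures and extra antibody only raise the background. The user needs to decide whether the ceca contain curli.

Possible cause: One formic acid treatment dissociates cultured curli but may leave tissue curli too large to migrate.

Remedy: Working in a hood, resuspend the washed, SDS-insoluble material from 50 mg of cecum in 500 µL of 90% formic acid. Freeze for 1 hour at −80°C, then lyophilize for 24 hours using acid-safe equipment. Perform this sequence three times, renewing the acid. Leave the wells on for transfer, and look for monomer and dimer beside an uninfected control. If only the well stains, give further rounds instead of scoring the sample negative.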